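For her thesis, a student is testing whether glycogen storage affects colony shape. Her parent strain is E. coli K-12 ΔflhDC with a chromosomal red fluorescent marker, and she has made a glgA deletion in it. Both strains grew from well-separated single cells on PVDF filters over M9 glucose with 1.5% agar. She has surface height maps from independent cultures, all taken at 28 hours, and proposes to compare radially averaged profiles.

E. coli with working flagella can move across a membrane filter even when hard agar lies beneath it, which makes colonies uneven and variable.

**1. Can that happen in this experiment?**

It cannot. Both strains lack *flhDC*, which encodes the master regulator required to express the flagellar genes. Neither builds flagella, so neither can swim on the filter.

**2. Does she need to change her strains?**

She does not. With a motile parent, deleting the flagellin gene *fliC* would be the first step toward symmetric colonies. Her parent already makes no flagellin, so that deletion would add work without benefit. The existing parent is the right control, and her images are usable.

**3. How should the analysis proceed?**

She should carry on as proposed. After the routine look at outlines and directional profiles, she locates each center and averages surface height in concentric rings. She then overlays the independent replicates and compares height, diameter and local slopes between strains. Slopes deserve attention because a mutation can change curvature while leaving overall dimensions alone.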